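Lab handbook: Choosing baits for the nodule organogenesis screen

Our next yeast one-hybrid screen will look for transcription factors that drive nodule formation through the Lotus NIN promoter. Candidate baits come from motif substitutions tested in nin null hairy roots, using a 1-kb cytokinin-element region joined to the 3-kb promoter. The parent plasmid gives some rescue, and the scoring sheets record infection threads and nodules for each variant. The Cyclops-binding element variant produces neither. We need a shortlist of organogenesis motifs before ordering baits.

1. Move the series onto a 5-kb enhancer region before choosing any bait. Amplify the 472-bp core with about 2.4 kb upstream and 2.2 kb downstream. This step matters most, because the 1-kb region is barely sufficient and can make an infection motif look essential for organogenesis. With 5 kb, expect the Cyclops-binding element mutant to lose root hair threads but still form nodules. The existing sheets could therefore send the screen after the wrong regulators.

2. Check the unmutated parent for every process. Divide the number of transgenic root systems showing each outcome by the number examined, and use the fragment closest to wild type throughout. Good thread rescue can hide weak nodulation, and 1 kb gives infected nodules only about half as often as 5 kb.

3. Count total and infected nodules separately. Use fluorescent rhizobia and confirm by sectioning. Total minus infected gives the uninfected nodules, which show that organogenesis has survived without infection.

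4. Retest any mutation that removes several processes on a longer enhancer fragment. If nodules return, the motif is dispensable for their formation in that context and should drop down the shortlist.

5. Cross-check infection effects in a mutant that forms nodules but is defective in infection, if one is available. This helps separate an infection defect from a failure to build the organ.

6. Shortlist motifs whose mutation still impairs nodule formation with generous flanks. Edit the endogenous site before calling any of them essential, because transgenes can overstate requirements. Native deletion of the Cyclops-binding element reduces root hair threads without eliminating them.

7. For another locus or species, compare a short fragment with one of several kilobases first. Support for 5 kb is limited to this locus in hairy roots, and the mechanism is unknown, so it is neither a proven minimum nor a universal size.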